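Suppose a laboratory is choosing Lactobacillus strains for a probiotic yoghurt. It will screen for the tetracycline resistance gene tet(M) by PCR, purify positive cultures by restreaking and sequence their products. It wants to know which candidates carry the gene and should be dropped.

**1. Would a matching sequence establish carriage?**

No. It identifies the product without measuring the starting template. In coagulase-negative staphylococci, faint but correct enterotoxin bands can come from template a thousand to millions of times below carrier levels, and some traces withstand five single-colony passages. That is a reason to check for the same thing in Lactobacillus.

**2. What should the laboratory measure?**

It should run duplicate qPCRs on 100 ng of fresh DNA for tet(M) and a known single-copy gene, alongside a verified carrier. A noncarrier, an extraction blank and a no-template control must be free of target. For each strain, ΔCq is target Cq minus reference gene Cq. With efficient assays, abundance relative to the carrier is about 2^(carrier ΔCq − candidate ΔCq). Values near or above one support carriage, whereas a thousandth or less suggests a trace.

**3. How should it choose?**

Such a clear gap has yet to be shown for this genus or for plasmid genes, so ambiguous candidates need retesting from several colonies or whole-genome sequencing. The laboratory should drop those with tet(M) at carrier level or in their genome sequence.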